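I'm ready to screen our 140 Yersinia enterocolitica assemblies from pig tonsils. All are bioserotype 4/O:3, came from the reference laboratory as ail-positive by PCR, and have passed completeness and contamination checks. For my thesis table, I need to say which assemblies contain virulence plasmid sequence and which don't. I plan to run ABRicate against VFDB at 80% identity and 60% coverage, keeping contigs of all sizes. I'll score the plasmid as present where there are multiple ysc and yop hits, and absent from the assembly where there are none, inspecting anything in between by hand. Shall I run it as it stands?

My first concern is that pYV is readily lost in culture, and ail is chromosomal, so the PCR result doesn't guarantee the plasmid. Isolates with different subculture histories could therefore score differently even if all carried it in the pig. But the table asks which assemblies contain plasmid sequence, and the negative category is worded as absent from the assembly. Loss before sequencing wouldn't make that call wrong.

Could positives and negatives instead reflect assembly quality? Completeness checks mostly describe the chromosome, and repeats can break the plasmid into pieces. Still, contigs of all sizes are being kept, and there are dozens of relevant genes across roughly 70 kb. Fragmentation might push a few below 60% coverage, but is very unlikely to hide them all, and sparse hits get inspected anyway.

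Then there is the database, whose reference sequences may come from other Yersinia lineages than 4/O:3. The plasmid's ysc and yop genes are highly conserved across the pathogenic species, generally well above 80% identity, so I don't expect that mismatch to cost detections.

For false positives, the obvious candidates are chromosomal type III secretion and flagellar genes. These are too distant at the nucleotide level to produce multiple ysc and yop hits at those thresholds. Contamination could supply real plasmid sequence, but nothing in the quality checks suggests it, and trace carryover would more likely give scraps that land in the manual review group.

I see no likely failure for the claim being made, so yes, I would run it as it stands.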